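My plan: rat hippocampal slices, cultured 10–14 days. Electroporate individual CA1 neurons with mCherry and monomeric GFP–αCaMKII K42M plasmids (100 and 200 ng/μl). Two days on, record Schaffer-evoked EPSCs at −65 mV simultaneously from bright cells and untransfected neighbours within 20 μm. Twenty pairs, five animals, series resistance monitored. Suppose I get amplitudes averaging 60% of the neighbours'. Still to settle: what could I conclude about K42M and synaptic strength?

Simultaneous recording from close neighbours cancels most differences in slice health, stimulus strength and position. Two cells still receive different sets of axons, but that variation should not favour either member across twenty pairs. What does not automatically cancel is that only one cell has been electroporated and made to express extra protein.

To explain the result, that treatment would have to remove 40% of the synaptic current by itself. Electroporation pores reseal long before a recording two days later, and healthy CA1 neurons expressing fluorescent proteins in cultured slices generally respond much like their neighbours. An artefact of that size is therefore unlikely. Poorer recording access in transfected cells could also reduce amplitudes, but the large, consistent mismatch required would be evident in the series resistance measurements.

The transfected cell also has more total αCaMKII, which is a binding partner as well as an enzyme. Extra wild-type kinase does not ordinarily depress basal transmission substantially, however, whereas inactive subunits can join native holoenzymes and compete for synaptic binding sites. Interference with the endogenous kinase is the likelier explanation. Wild-type GFP–αCaMKII at matched brightness would directly test whether the mutation is responsible, and would also cover the expression burden.

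The supported conclusion is that two days of postsynaptic K42M expression weakens Schaffer-evoked transmission by about 40% in strongly expressing cells. At −65 mV this is mainly AMPA receptor current. The result is consistent with a dominant-negative action and a role for CaMKII activity in setting or sustaining synaptic strength. It does not distinguish fewer functional synapses from weaker individual ones, or reversal of existing potentiation from prevention of new strengthening during those two days.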